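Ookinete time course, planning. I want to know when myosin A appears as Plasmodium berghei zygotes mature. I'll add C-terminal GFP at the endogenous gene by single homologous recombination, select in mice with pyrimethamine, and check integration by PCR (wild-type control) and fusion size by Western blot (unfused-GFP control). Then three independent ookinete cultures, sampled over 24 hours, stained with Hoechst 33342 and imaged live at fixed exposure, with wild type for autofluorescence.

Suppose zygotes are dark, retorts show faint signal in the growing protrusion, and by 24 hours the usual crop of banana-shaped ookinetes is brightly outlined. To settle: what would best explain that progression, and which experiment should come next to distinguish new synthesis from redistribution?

My first concern is that every myosin A molecule will carry GFP next to the region that binds its light chains, which could impair the motor. To spoil this time course, though, the tag would have to alter development or the protein's location. Blood stages depend on myosin A for invasion, so recovering a correctly integrated line with a full-size fusion is already a demanding functional test. A normal yield of banana-shaped ookinetes with peripheral signal adds reassurance. Gliding could be slightly slower, but that would hardly change when the protein appears.

Could dark zygotes be hiding an existing pool? Concentrating diffuse protein into a thin rim does make it brighter, and GFP needs time to mature, roughly tens of minutes to a few hours in a cool culture. That lag could shift the apparent onset, but it is unlikely to explain a rise spanning most of a day. A pool large enough to outline the whole ookinete brightly should also lift total zygote fluorescence above wild type, which I can check by integrating the signal over whole cells.

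My best explanation is therefore that myosin A is newly made as the zygote differentiates and is recruited to the developing pellicle, between the plasma membrane and inner membrane complex, beginning in the protrusion. Next I would add cycloheximide or vehicle after fertilisation, just before signal appears, and separately at the early retort stage. I would follow whole-cell fluorescence and blot the fusion from equal numbers of purified parasites, excluding blood stages that carry their own myosin A. Synthesis predicts a rise in total protein that the drug prevents, whereas redistribution predicts protein already present in zygotes and a roughly constant total. Because cycloheximide also stalls development, the amount of protein is more decisive than loss of the outline. This would establish new translation, though the message could be either stored or newly transcribed.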